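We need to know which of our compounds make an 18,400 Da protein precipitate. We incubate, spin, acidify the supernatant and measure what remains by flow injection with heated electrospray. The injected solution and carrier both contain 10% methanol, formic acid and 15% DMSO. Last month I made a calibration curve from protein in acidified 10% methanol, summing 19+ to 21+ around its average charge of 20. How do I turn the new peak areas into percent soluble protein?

Remake the calibration in the exact sample solvent, including 15% DMSO, and choose its charge states afresh. That much DMSO can remove two or three charges from a protein already unfolded by acid, although its slow evaporation might suggest a gain. Intensity moving below 19+ would look like precipitation on your old curve.

Expect an average around 17–18, from 20 × 0.85–0.9. Not every lab sees this drop, so verify it with a full scan of a matched standard under the assay's source conditions. Take the three neighbouring states with the highest total, making sure that they include the tallest peak and that sliding one charge up or down gains nothing. Their positions are 18,400/z + 1.007, so 16+ to 18+ would lie at 1151.0, 1083.4 and 1023.2.

Use those windows for standards and supernatants alike. Percent soluble protein is 100 times the sample concentration divided by that of an identically handled vehicle control. Spike apparent precipitators' supernatants with known protein to rule out suppression by the compound.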